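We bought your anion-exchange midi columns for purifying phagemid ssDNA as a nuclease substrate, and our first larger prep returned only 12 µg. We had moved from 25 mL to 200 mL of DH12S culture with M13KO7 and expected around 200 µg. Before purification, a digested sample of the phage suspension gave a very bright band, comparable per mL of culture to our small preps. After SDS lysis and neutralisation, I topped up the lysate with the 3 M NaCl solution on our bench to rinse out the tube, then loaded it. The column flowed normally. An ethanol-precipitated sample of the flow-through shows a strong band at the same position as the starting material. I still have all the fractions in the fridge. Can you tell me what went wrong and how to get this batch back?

The 3 M NaCl top-up is almost certainly the cause. DNA binds anion-exchange resin only below a certain salt concentration, so the extra salt carried yours straight through. The strong flow-through band fits this, and most of the batch should be recoverable.

Pool the flow-through with any washes that show a band. Add 0.7 volumes of room-temperature isopropanol, with no extra salt, and spin at 15,000 × g for 30 minutes at 4 °C. Mark the outside of the tube first, because the pellet can be glassy and loose. Wash twice with 70% ethanol, air-dry briefly and dissolve in 1 mL of TE, pH 8. Run a little on a gel beside your 12 µg eluate to estimate how much you have.

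Check that amount against the column's rated capacity before reloading. Many midi columns hold about 100 µg, and ssDNA capacity can differ from the plasmid figure, so 200 µg may need two or three columns, or a maxi. Dilute the DNA with at least ten volumes of equilibration buffer, load onto fresh, equilibrated columns, then wash, elute and precipitate as in your small preps. Keep every fraction until you have measured the yield, using 33 µg/mL per A260 unit.

If you know how much NaCl went in, you can instead dilute the flow-through with salt-free buffer at the loading pH until it matches the salt level of a normal lysate, then reload. Should DNA still run through, check the buffer pH and reduce the load. If it binds but elutes poorly, repeat with elution buffer warmed to 50 °C. The fallback is phenol/chloroform extraction of the redissolved DNA, followed by chloroform alone and ethanol precipitation.

Since residual SDS or salt can inhibit nucleases, test the recovered material alongside an earlier good prep. Next time, rinse the tube with equilibration buffer and scale the lysis and neutralisation buffers together.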